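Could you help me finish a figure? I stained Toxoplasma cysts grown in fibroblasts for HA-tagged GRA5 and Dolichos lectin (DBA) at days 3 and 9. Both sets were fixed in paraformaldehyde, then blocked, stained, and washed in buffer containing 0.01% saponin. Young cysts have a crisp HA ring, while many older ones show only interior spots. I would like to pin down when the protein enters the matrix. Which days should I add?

Before adding days, check whether your buffer removed the ring. Mature cysts are more sensitive to detergent, and even 0.01% saponin can strip peripheral GRA5 when present throughout staining. Identical handling therefore does not make your ages comparable.

Fix three coverslips per age in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine. Give the first 0.01% saponin for just 10 minutes, wash, and leave detergent out of every later solution. This is your localization sample.

Expect its day-3 walls to lack DBA staining, because access is poor. To see those walls, block the other two for 30 minutes with 0.01% saponin or 0.2% Triton X-100, and keep each detergent present throughout. Triton also shows what extraction looks like.

Select cysts by transmitted light and confirm them with a bradyzoite marker. For each age and treatment, divide ring-positive cysts by cysts imaged. If day-9 rings survive the pulse, your apparent migration is probably extraction. The spots could be displaced or newly accessible protein, so their absence after a pulse would not prove the matrix empty.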